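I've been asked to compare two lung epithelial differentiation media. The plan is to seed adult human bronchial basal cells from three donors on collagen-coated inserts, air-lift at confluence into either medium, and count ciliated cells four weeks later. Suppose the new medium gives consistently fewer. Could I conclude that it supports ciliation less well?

The cultures change conditions as soon as the surface is covered. That can cost cells if a wanted population still has to build up and does so better under the old conditions. Fetal alveolar cultures are like this. Their HTII-280+ type II cells accumulate after confluence, so they need 7–14 days submerged before 7–14 days in air. A low count after an early lift could there reflect the schedule.

My cells, however, are bronchial basal cells. The progenitors already make up the confluent sheet, and air exposure promotes their differentiation into ciliated cells, while submersion suppresses it. Lifting at confluence is the established method.

I'll lift both groups at confluence, feed from below, and compare counts within each donor. A consistent deficit would mean that the new medium supports ciliation less well over those four weeks.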